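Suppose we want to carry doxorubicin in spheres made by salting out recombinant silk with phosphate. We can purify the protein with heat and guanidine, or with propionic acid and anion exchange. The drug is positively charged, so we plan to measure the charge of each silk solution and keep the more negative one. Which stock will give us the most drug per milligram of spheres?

That plan can hand you the poorer carrier. Acid-purified silk is the less negative stock in solution, yet its spheres are about twice as negative and load roughly 1.7 times as much doxorubicin. They are also porous and about half again as wide. Neither a protein gel nor a mass spectrum will tell the stocks apart.

Why does the order reverse? Probably extra beta-sheet in the acid stock changes how the protein packs. But the routes differ at several steps, and the acid route omits DNase. Leftover nucleic acid would also add negative charge and bind the drug.

So begin with the acid stock and check it by A260/A280 or a nucleic acid dye. If it is contaminated, try nuclease, remove the fragments, and see whether it still loads better.

To make spheres, mix one volume of 10 mg/ml silk with ten volumes of 2 M potassium phosphate at pH 8, and wait 2 hours at room temperature. Dialyze overnight, against water for loading or against 10 mM NaCl for zeta potential. Then leave 1 mg of spheres overnight in 1 ml of 25 µg/ml doxorubicin in water. Spin them down and measure the supernatant. Subtract its concentration from the starting concentration, multiply by the volume, and divide by the sphere mass. That is your loading.

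The advantage is known for one batch of MS2(9x) silk from E. coli with this recipe, so check it when you change the batch, silk or drug. Sphere charge is a reasonable first guide within one silk, but it may not rank different silks, since even positive spheres can load doxorubicin well. Release needs its own measurement.

For our carrier, then, we start with acid-purified silk, confirm that it is free of nucleic acid, and let uptake into the finished spheres decide.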